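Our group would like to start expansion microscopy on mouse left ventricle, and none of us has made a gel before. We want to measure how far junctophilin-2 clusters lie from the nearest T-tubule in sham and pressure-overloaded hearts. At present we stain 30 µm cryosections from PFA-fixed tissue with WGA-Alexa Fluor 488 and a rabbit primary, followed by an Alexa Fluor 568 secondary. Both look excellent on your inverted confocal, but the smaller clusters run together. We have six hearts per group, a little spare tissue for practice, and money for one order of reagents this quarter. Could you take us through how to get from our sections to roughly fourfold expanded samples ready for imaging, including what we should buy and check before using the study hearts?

Use protein-retention expansion, keeping your antibodies. Lysine-poor WGA can anchor badly and wash out, so missing tubules would inflate your distances. Transfer its pattern to gel-anchored streptavidin.

Buy biotinylated WGA, acrylamide-modified streptavidin, biotin-488 dye, Acryloyl-X (AcX), anhydrous DMSO, sodium acrylate, acrylamide, bisacrylamide, APS, TEMED, 4-hydroxy-TEMPO, proteinase K, collagenase II and poly-L-lysine.

Stain with antibodies and biotinylated WGA, then streptavidin (try 10 µg/mL overnight for both new reagents), washing between. Anchor overnight in 0.1 mg/mL AcX. Prepare 8.6% acrylate, 2.5% acrylamide (neurotoxic), 0.15% bisacrylamide and 2 M NaCl in PBS. Add 0.01% 4-hydroxy-TEMPO, 0.2% TEMED and finally 0.2% APS. Infiltrate for 30 minutes on ice, then polymerize covered for two hours at 37°C.

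Digest overnight in 8 U/mL proteinase K (50 mM Tris pH 8, 25 mM EDTA, 0.5% Triton, 0.8 M NaCl). Wash, add 1 µM biotin-488 overnight, expand in water and mount on poly-L-lysine.

Practice first, including fibrotic tissue, comparing identical fields before and after for distortion and expansion factor. WGA loss varies between labs, so check tubule continuity against WGA-488, with a no-WGA control for endogenous biotin. If tissue tears, add collagenase before proteinase K. Process both groups together, analyzing per heart.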